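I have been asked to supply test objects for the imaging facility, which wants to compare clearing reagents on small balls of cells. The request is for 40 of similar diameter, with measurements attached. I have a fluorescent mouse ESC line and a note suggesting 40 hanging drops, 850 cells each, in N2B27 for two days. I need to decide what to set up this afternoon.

I'll seed non-adherent round-bottomed wells instead, with spares, then confirm one aggregate in each at 48 hours and measure them separately. N2B27 drops would probably give me several mismatched balls apiece, confounding the clearing comparison. Getting just one is what I'd expect from these wells or from drops with serum and LIF. The evidence is slim, so I'll also hang ten N2B27 drops and photograph them intact. If we ever use drops, I'll estimate supply as drops × mean count per drop × recovery, counting the little ones too.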